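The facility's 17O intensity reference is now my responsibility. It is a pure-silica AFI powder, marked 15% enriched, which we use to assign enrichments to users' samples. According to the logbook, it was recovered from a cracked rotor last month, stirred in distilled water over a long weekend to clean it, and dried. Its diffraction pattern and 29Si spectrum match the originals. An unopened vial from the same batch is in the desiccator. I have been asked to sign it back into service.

I cannot sign for 15% after that wash. Silica zeolites exchange framework oxygen with liquid water within hours, however hydrophobic or free of detectable silanols they are. A week of stirring can replace roughly a tenth to a half, while diffraction and silicon spectra barely change. AFI exchanges too, but I have no dependable figure for it and cannot scale other frameworks' values to a weekend.

So I will weigh dried portions of the washed and unopened powders and record identical short-flip-angle 17O MAS spectra. The ratio R of washed to unopened intensity per milligram gives the present enrichment, x = 15% × R, allowing several percentage points of uncertainty. Triple-quantum MAS will confirm that the label is in Si–O–Si sites.

The exchanged fraction is f = (x − x0)/(xw − x0), with x0 at 15% and the water's xw nearly zero, so f ≈ 1 − R. Keeping the old value would inflate every user's enrichment by 1/R, and equal signal-to-noise needs 1/R² times the scans. I will relabel the vial and keep both portions dry.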